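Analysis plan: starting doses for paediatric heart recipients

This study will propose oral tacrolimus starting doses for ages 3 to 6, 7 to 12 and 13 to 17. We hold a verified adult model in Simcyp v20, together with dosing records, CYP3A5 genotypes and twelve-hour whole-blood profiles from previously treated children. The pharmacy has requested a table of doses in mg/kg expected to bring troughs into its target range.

Intestinal CYP3A4 ontogeny will be settled before any dose is simulated. The software attaches a maturing gut to Salem and no gut ontogeny to Upreti, so simply swapping hepatic profiles confounds the organs. Because only about a fifth of absorbed tacrolimus escapes the gut, insufficient simulated activity could double predicted exposure and halve our proposed doses.

1. We will document the defaults, then cross both hepatic profiles with manually specified maturing, flat and Upreti intestinal curves, holding CYP3A5 ontogeny constant.
2. We will verify all six models using exported abundances, Fg and clearance by age.
3. We will compute FE = predicted/observed for AUC, Cmax and trough, and select for low 10^mean(|log10 FE|), at most 2, and a near-zero slope of FE on age.
4. If the hepatic ranking depends on the gut curve, we will declare hepatic maturation unidentifiable and tabulate doses under each acceptable model.

Using Upreti for both organs has narrow support, and findings elsewhere are inconsistent. It may underpredict troughs by roughly a fifth, pushing doses upward. The analyst must therefore check trough bias, 10^mean(log10 FE), by age and genotype before releasing the table.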